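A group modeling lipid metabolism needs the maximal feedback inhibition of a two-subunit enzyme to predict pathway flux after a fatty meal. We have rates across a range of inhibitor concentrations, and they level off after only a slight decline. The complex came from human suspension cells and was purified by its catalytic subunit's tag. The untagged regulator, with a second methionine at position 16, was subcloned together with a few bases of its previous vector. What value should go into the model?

Begin with what the tube contains. Carried-over upstream bases may divert initiation to residue 16. If both forms of regulator assemble, the partner's tag collects both.

Let f be the intact fraction, a and b the uninhibited specific activities of intact and shortened complexes, and M the intact complex's maximal fractional inhibition. If the shortened form ignores inhibitor, the rate falls from fa + (1 − f)b to fa(1 − M) + (1 − f)b. Therefore:

Observed inhibition = M × fa / [fa + (1 − f)b].

With equal activities and one fifth intact, you would see only a fifth of M. The curve cannot separate small f from small M, so the model could badly understate feedback.

You must therefore make f close to one. Reclone without the inherited bases, retaining a Kozak element, the native second residue and an untagged N-terminus. Build a control starting at residue 16, and sequence both from promoter through downstream junction. Require one gel band about 15 × 0.11 = 1.65 kDa above the control, using mass spectrometry if unsure, since this mechanism is not firmly established. Titrate both complexes and enzyme alone, then give the modelers the verified intact complex's plateau.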